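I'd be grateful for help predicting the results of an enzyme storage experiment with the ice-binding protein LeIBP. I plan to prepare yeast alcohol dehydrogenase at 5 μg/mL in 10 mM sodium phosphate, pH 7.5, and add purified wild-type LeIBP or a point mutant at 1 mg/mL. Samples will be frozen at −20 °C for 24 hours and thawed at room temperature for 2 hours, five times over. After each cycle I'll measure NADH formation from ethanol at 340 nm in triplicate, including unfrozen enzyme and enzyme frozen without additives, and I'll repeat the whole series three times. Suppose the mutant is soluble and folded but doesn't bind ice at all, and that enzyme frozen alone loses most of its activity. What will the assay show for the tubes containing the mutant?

My first thought is that a mutant unable to bind ice should leave the enzyme unprotected, but that assumes ice binding is the only way it can help. At 5 μg/mL, alcohol dehydrogenase is very dilute. Much of it can unfold at ice surfaces or stick to the tube, and the tetramer can dissociate. Sodium phosphate also acidifies on freezing as the disodium salt crystallises.

The mutant tubes contain 200 times more additive than enzyme by mass. That protein will compete for interfaces, crowd the enzyme in the unfrozen liquid and may lessen the pH shift. None of this requires an ice-binding site, which is why albumin at around 1 mg/mL routinely protects dilute enzymes during freezing. For the mutant to resemble the additive-free tubes, nearly all the damage would have to come from something that only ice binding prevents. With so little enzyme, I think that is unlikely.

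So I expect the mutant tubes to retain substantial activity, forming NADH much faster than enzyme frozen alone and probably at a rate close to the wild-type tubes. They may slip gradually below the unfrozen control over five cycles. Wild type could have an edge, but general protein protection may leave little room to see it.

That result would not mean the mutant still binds ice. I would add albumin at 1 mg/mL, include unfrozen enzyme with each additive, and titrate all three proteins downwards. Only an advantage of wild type over mutant at matched concentration could be credited to ice binding.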